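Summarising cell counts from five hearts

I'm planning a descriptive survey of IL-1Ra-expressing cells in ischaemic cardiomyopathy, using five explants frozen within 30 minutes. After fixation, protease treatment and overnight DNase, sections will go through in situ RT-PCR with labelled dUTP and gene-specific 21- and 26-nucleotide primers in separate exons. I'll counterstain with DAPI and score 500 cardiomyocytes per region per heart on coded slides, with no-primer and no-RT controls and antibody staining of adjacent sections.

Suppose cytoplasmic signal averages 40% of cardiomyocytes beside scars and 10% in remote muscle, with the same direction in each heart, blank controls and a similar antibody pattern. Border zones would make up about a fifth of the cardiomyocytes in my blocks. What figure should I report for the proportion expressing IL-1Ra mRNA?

Before combining your counts, I'd consider whether the signal really represents IL-1Ra message. Incorporating labelled dUTP reports any DNA synthesis, including repair of nicked DNA and misprimed products. That matters because damaged cells beside scars could give more artefact than remote cells, so the error would not cancel between regions. However, repair synthesis should appear in your no-primer control, and genomic amplification in your no-RT control. Both are blank, and your signal is cytoplasmic. Mispriming on other cDNAs escapes those controls, but it would have to mimic the independent antibody pattern to explain your result, which is unlikely.

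Fibrotic and intact muscle may also differ in protease access, and larger myocytes offer more cytoplasm in which to find signal. These differences could shift the percentages somewhat, but they are unlikely to create a fourfold contrast that runs the same way in every heart and is echoed by the protein staining.

The remaining issue is weighting. You score equal numbers of cells in each region, although the regions are not equally abundant. Simply pooling them would give 25%, overrepresenting the border zone. Weighting by their shares of cardiomyocytes gives 0.2 × 40% plus 0.8 × 10%, or 16%. Your estimate of a fifth need not be exact, since a border share of 15% to 25% only moves the result from 14.5% to 17.5%.

I'd report that about 16% of cardiomyocytes in the sampled blocks have detectable IL-1Ra mRNA, alongside the regional figures of 40% beside scars and 10% in remote muscle. Calculate the weighted value for each heart, using its own border share if available, and give the mean and range across the five. Describe it as applying to your blocks, since their share of border zone may differ from that of the whole ventricle.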